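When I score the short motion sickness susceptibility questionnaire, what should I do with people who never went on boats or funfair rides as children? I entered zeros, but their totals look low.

Treat those items as not applicable. A zero means that someone had the experience and never felt sick, so counting it for people with no exposure pulls their totals down.

On the MSSQ-Short, score each experienced item from 0 (never felt sick) to 3 (frequently). Multiply the sum by nine, then divide by the number of types they actually experienced. For example, someone who scores 10 across seven types, with two never tried, gets 10 × 9 / 7, or 12.9. Small boats and ships are separate items, so count each one they missed.

Do this separately for childhood and the last ten years, then add the two for a total out of 54. A section with no experienced items can't be scored, and I'd flag any based on only two or three.

Go back to the original forms to separate true zeros from "never travelled", and recode the latter as NA before recalculating any percentiles or susceptibility groups. If the forms don't distinguish them, ask the participants, or note that those totals may be underestimates.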